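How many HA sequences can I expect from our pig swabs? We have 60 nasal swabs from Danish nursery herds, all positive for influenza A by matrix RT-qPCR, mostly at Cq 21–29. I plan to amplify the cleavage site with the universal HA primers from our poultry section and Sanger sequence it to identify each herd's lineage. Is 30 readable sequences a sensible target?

Your primers come from poultry work, but your viruses come from European pigs. Primers validated mainly on avian influenza can fit these lineages poorly, so you might get only ten sequences, with even strong positives failing. Another degenerate universal pair risks the same problem. Instead, align recent regional avian-like H1, human-like H1, pandemic H1 and H3 separately. Design one closely matching pair each, spanning 180–230 bases across the cleavage site, and pool them at 0.2 µM per primer. Typing roughly three quarters overall is plausible, but evidence is thin, so pilot every lineage.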